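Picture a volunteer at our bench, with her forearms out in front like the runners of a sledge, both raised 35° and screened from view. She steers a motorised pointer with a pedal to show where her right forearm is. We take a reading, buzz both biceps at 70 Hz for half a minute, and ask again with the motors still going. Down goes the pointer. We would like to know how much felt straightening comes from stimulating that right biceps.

You might say we have just measured it, since we never asked about her left arm. But her brain seems to consult that arm anyway. When the forearms line up, it probably uses the difference between their spindle signals, and buzzing both equally takes that cue away. Most of the illusion survives, but expect to lose about a fifth. What would have been twelve degrees becomes nine or ten.

So what do we do? We swing her left forearm out through a right angle, still raised 35°. Now the left vibrator should hardly matter.

To convince yourselves, run four conditions: left arm forward or outward, left vibrator on or off, with the right always vibrated. Shuffle at least three repeats of each, start each with the same brief contraction, and wait for baseline to return between them. Measure how far the pointer drops. Adding the second vibrator should cost two or three degrees with the arm forward and next to nothing with it outward.

Do run that check, because the evidence is slim and comes from young men. Our volunteer may differ.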